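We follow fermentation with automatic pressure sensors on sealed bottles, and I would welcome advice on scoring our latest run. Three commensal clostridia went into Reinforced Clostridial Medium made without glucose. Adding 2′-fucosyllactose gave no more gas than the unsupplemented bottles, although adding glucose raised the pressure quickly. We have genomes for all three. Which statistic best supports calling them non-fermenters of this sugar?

No statistic can, because the broth itself may suppress use while glucose ferments normally. That effect is documented only narrowly, so test it directly.

1. Incubate parallel bottles of your broth and yeast-Casitone medium for two days, with sugar-free, glucose and sterile controls for each.
2. Assay the remaining 2′-fucosyllactose chromatographically, however flat the pressure trace.
3. Score a strain positive wherever depletion accompanies extra fermentation products.
4. Search the remaining negatives for a GH95 fucosidase, its signal peptide and a fucosyllactose transporter. The gene argues for more media chiefly when secretion or uptake is also predicted.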